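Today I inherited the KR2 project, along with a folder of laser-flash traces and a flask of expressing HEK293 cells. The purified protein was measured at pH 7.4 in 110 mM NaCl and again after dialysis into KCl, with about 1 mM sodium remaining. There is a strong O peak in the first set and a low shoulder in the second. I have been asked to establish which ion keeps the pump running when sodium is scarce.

The usual move is to treat KCl as a blank and credit whatever survives to leftover sodium or protons, but that overlooks KR2's weak potassium pumping. Near neutral pH, 1 mM sodium should produce hardly any O. Potassium is my leading candidate for the shoulder, even if published rate constants make sodium look sufficient.

What I need most is a potassium-free sample with identical residual sodium. I'll use N-methyl-D-glucamine (NMG), which is too bulky to be pumped. My buffers will contain 110 mM sodium, 1 mM sodium with 109 mM NMG, and 1 mM sodium with 109 mM potassium. Matching pH and ionic strength guards against a general salt effect. I'll credit potassium with whatever exceeds the NMG trace, then titrate it at fixed sodium. Other groups don't all agree on this behavior, so I need that check.

If O vanishes in NMG, I still can't claim proton pumping. Alkaline pH can bring O back at low sodium with little change in current kinetics, so its height is a poor gauge of transport.

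That takes me to whole-cell voltage clamp. I'll vary the internal solution, since it feeds the pump, and add trafficking signals to both termini if the currents are too small. From a two-exponential fit after light-off, I'll get the amplitude-weighted time constant, τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Adding substrate below saturation should increase stationary current and reduce τ.

For protons, I'll cover internal pH 6 to 9 at low sodium, with an established proton pump as my positive control. A flat response would still leave very high-affinity transport open. If external acid reduces current without slowing it, I'll consider inactivation.

Last, I'll compare spectra and flash-evoked currents at identical sodium and pH, weighting each component by its charge, Aτ. I must remember that detergent and cells may differ, and that residual sodium could matter at alkaline pH.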